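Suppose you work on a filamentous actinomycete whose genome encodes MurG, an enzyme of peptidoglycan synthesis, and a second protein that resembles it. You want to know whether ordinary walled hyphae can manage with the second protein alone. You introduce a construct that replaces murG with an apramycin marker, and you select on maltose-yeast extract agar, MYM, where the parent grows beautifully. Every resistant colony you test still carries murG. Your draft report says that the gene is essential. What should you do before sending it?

Repeat the selection on high-sucrose L-phase medium, LPMA, and move to MYM only once the deletion is confirmed. Recovering a mutant and growing an established one are different problems. In Kitasatospora viridifaciens, MglA can replace MurG, yet MYM selection can miss a deletion that later grows and sporulates normally on MYM. Avoiding sucrose because it induces wall-deficient cells can therefore make a dispensable gene look essential.

Make LPMA with 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. After autoclaving, add 25 mM magnesium chloride and 5% horse serum.

Introduce your construct, plate at 30°C, and overlay after about 20 hours with apramycin at 50 µg/mL, adding nalidixic acid if there is a conjugation donor to remove. If mating is poor, mate on standard agar and transfer to LPMA for selection. Allow a week, and keep the plates for two. Treat these timings and mating details as starting points.

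Now, stay on LPMA while you restreak and screen for marker-resistant, backbone-sensitive colonies. The second crossover is when the gene actually goes. Confirm its absence by sensitive PCR, since these cells carry multiple chromosomes.

Then move promptly to MYM, because prolonged osmotic stress can select variants that proliferate without walls. Check for hyphae, and compare independent mutants with the parent after about seven days. Test low doses of penicillin and ampicillin, with tetracycline as a control, since normal appearance can hide sensitivity to wall-targeting drugs.

The evidence is qualitative and covers one gene in one species. Sucrose might induce mglA, but osmotic protection, other ingredients and suppressors remain possible. Check for yourselves by selecting on both media, with a dispensable gene deletion to test delivery. And do not expect walled growth unless the substitute enzyme really works.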